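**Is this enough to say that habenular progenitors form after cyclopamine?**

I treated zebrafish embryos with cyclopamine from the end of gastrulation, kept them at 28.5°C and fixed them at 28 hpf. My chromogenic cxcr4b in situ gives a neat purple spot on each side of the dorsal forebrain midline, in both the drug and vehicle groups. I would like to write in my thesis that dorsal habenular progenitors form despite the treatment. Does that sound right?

**Best answer**

Repeat the stain at about 36 hpf, using fluorescence and a nuclear counterstain to separate the pineal from the habenulae beside it. Your purple spots are probably pineal projection neurons, which can remain even when Hedgehog signalling fails and habenular progenitors are lost. Normal habenulae at 28 hpf show nothing, or just a few cells on the left.

Score each side once essentially all stage-matched vehicle controls are positive, then verify with brn3a at 48 hpf, excluding the tectum. Until then, your thesis should leave progenitor formation open.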